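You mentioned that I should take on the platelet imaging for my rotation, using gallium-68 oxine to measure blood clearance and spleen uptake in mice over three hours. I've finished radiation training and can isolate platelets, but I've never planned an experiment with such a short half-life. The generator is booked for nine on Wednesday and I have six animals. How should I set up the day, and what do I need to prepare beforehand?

I'd label one batch, inject all six mice in quick succession, and use blood counting for clearance and short scans for the spleen. With a 68-minute half-life, only 16% remains three hours after injection, so rehearsal matters most.

1. Beforehand, confirm animal approval, book the scanner and gamma counter, and arrange two or three additional blood donors and a helper. Do a trial labeling, since yields vary. Prepare oxine, buffers and preweighed tubes, synchronize clocks, and have the generator pre-eluted on Tuesday.
2. At 7:30, collect donor blood into ACD and wash the platelets with PGE1 at room temperature. Remove plasma thoroughly, because transferrin competes for gallium.
3. At 9:00, elute, buffer and prepare the oxine complex using your lab's method. Check the pH suits platelets, then incubate for 15 to 20 minutes.
4. By 9:45, wash, measure labeling efficiency and check for clumps. Aim for over 90% cell-bound activity after washing, and save some platelets for P-selectin staining.
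5. From 10:00, inject one mouse every ten minutes with roughly 2 to 5 MBq and 10⁸ platelets in 100 to 150 µL. Record syringe activities before and after, with times, and keep a dose standard.
6. Take 5 to 10 µL of blood at about 5, 15, 30, 60, 120 and 180 minutes, away from the injection site. Scan warmed mice in pairs for ten minutes near one hour and fifteen minutes near three hours.
7. Euthanize after the final scans, then weigh and count blood, spleen, liver, lungs and tail immediately. Decay-correct everything to one reference time.

If the yield is too low for PET, gamma counting alone needs far less activity. If you're working alone, run two groups of three, eluting again about four hours later.

Expect healthy platelets to mostly remain circulating, since they live four to five days. A steep fall with high lung or liver uptake suggests activation during handling.

Released gallium also circulates and can make clearance look slower, so spin some terminal blood hard and count plasma and cells separately. If much is in the plasma, give half the mice in your next run deferiprone, 26 mg/kg by gavage 30 minutes before the platelets, to get the free metal excreted. Add it to your approval first, and check that it doesn't strip their label or alter platelet function.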